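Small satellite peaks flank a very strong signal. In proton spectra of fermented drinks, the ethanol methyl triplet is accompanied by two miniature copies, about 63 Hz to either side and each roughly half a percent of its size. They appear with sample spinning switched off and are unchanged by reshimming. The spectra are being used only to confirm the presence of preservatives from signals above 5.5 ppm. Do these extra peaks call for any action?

No action is needed. These are the carbon-13 satellites of the ethanol methyl signal. About 1.1% of carbon is carbon-13, and protons directly attached to it are split by a coupling of roughly 126 Hz. That produces a copy of the triplet 63 Hz to either side, each with about 0.55% of the main intensity, just as observed. Spinning sidebands would have disappeared with the spinner off, and shimming artefacts would have changed on reshimming.

The ethanol quartet near 3.65 ppm has its own pair, about 71 Hz to either side. Neither pair comes anywhere near the preservative signals, with sorbate at roughly 5.8 to 7.3 ppm and benzoate at 7.4 to 8.1 ppm, depending on pH. The spectra can be used as they are.

The satellites would matter only if the work later extended to small signals close to ethanol, in which case carbon-13 decoupling during acquisition would collapse them. For now, labelling them on one example spectrum will stop anyone from mistaking them for another ingredient.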